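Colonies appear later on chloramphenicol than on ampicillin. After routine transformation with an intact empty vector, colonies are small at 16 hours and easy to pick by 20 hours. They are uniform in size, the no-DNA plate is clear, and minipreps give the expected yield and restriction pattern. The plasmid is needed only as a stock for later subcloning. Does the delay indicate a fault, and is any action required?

No, there is no fault, and no action is required. Colonies commonly appear a few hours later on chloramphenicol because it inhibits protein synthesis, and even resistant cells grow a little more slowly while inactivating it. Uniform colonies, a clear no-DNA plate and the expected yield and digest show that both the selection and the plasmid are sound.

Allow about 20 hours for these plates and use the minipreps as planned. Store the DNA at −20°C, and freeze some verified culture in 15 to 25% glycerol at −80°C so that you won't need to transform again.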